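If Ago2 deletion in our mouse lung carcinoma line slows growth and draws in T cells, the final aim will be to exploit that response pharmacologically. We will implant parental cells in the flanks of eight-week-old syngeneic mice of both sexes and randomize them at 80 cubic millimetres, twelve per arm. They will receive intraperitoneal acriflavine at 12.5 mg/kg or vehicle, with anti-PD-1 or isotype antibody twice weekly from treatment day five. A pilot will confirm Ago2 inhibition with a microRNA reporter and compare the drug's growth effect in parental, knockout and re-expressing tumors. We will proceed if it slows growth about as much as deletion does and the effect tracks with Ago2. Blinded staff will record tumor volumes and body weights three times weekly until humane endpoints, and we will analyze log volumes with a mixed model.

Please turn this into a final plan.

The weakest link is the decision to proceed on growth alone. Deletion removes Ago2 only from the cancer cells and leaves the responding immune system intact. Intraperitoneal acriflavine also reaches T cells, which depend on microRNA regulation and rapid division, and the drug intercalates DNA and inhibits HIF as well. It could therefore slow tumors through Ago2 while suppressing the very response that anti-PD-1 needs, though labs have reported mixed results on this immune effect. I cannot say how likely that is at this dose, but the pilot could pass regardless, and a failed combination would then be wrongly read as evidence against the target.

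Other concerns are better covered. Off-target killing of tumor cells should show up as a persisting effect in knockouts, while re-expression controls for clonal quirks and the reporter checks pathway inhibition. The dose seems high for repeated use, but gross toxicity should emerge in the pilot. Normal body weight would not, however, establish that T cells are working. Starting antibody on day five reasonably allows time for recruitment, provided that inhibition in an established tumor recruits cells as deletion before implantation does. That too is currently unmeasured.

I would keep the design and add an immune criterion to the pilot. Using the dosing schedule intended for the main experiment, take about five additional mice per group, bearing parental or knockout tumors and given drug or vehicle, and on treatment day five measure CD8 T cells per gram of tumor and their IFN-γ production on restimulation. The knockouts are especially informative, because loss of their infiltrate under treatment would reveal harm independent of tumor Ago2. Proceed with the four arms of twelve, blinded measurements and mixed model only if the existing criteria are met and acriflavine increases functional T cells in parental tumors while preserving them in knockouts.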